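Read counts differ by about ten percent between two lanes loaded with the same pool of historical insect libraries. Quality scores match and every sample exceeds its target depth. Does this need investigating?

No, a ten percent difference between lanes is ordinary variation, usually from small differences in loading and clustering. With matching quality scores and every sample above target, there is nothing to rerun.

Go ahead with your usual processing, giving each lane its own read group while keeping the same sample and library names. Merge the lanes for each library before marking duplicates, since copies of the same original molecule will appear in both and would otherwise inflate your coverage.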